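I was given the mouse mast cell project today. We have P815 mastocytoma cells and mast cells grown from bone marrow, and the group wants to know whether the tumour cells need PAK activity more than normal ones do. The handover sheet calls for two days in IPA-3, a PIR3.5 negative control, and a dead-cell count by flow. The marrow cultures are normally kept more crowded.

Before comparing these cultures, I need to know whether each tolerates the negative control. PIR3.5 spares PAK, yet it can kill most cells in human HL-60 cultures at a dose of IPA-3 that most would survive. The evidence is narrow and the cause unknown, so I can't predict mouse cells.

My first plate will therefore hold vehicle and both compounds at 5, 10 and 20 μM, on both cell types, for the full two days. If PIR3.5 resembles vehicle, shared redox toxicity becomes less likely. If it kills substantially, I'll report that without subtracting it, and I'll still not know how IPA-3 kills. Either way, claiming PAK dependence requires an unrelated inhibitor or depletion that lowers phospho-PAK comparably and reproduces the death.

I must also equalize seeding, since crowded cells can accumulate less drug and look resistant. IPA-3 fluoresces, so at one hour I'll read unstained samples by flow, exciting at 405 nm and collecting at 450 nm. Subtracting the untreated mean and dividing by diameter cubed will give me relative intracellular concentrations.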